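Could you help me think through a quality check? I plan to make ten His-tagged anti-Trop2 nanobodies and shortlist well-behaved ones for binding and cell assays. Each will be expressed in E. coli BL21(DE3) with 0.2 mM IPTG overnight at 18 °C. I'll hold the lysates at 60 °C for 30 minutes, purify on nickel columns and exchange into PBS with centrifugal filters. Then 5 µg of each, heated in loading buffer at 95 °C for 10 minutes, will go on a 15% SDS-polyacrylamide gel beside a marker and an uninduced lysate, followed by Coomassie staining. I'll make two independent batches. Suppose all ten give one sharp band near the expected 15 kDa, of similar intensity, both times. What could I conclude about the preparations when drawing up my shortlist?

I start with what reaches the gel. Ten minutes at 95 °C in SDS unfolds proteins and separates noncovalent assemblies, and any reducing agent in the buffer also breaks disulfide-linked dimers. A folded monomer, a misfolded chain and a soluble aggregate will therefore all run near 15 kDa. Even a preparation that was half aggregated could give the same sharp band, and a second batch would repeat the same blind spot.

Is aggregation plausible enough to matter here? Nanobodies are generally soluble, and heating followed by clarification removes much unstable protein, so I'd expect many of these to be mostly monomeric. However, 60 °C is within the unfolding range of some nanobodies, and their disulfide may form incompletely if they are expressed in the BL21(DE3) cytoplasm. Small aggregates can stay in the supernatant, bind nickel and be retained by the centrifugal filter. Across ten sequences, one or more could easily be affected. That matters because even a modest multimeric fraction can inflate apparent affinity through avidity or add nonspecific cell staining.

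I also wouldn't read much into the similar intensities. Each lane receives 5 µg, so they show consistent quantification and loading, and say nothing about relative yield.

I'd conclude that all ten can be made reproducibly at about the expected size, with good purity by Coomassie and no obvious degradation. I couldn't conclude that they are folded, monomeric or equally well behaved, and this gel gives no basis for ranking them. Keep all ten provisionally and run each final PBS preparation, unheated, on an analytical size-exclusion column such as Superdex 75. Favour those with good recovery and one symmetrical monomer peak, roughly 95% or more of the material, then use yield per litre and Trop2 binding to settle the shortlist.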